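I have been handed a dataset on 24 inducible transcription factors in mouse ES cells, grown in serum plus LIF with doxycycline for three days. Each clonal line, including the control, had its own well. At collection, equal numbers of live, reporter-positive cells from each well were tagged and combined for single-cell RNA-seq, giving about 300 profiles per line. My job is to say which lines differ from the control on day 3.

Ordinarily I would test each factor against the control, which can miss strong factors after three days in a shared culture. They act within a day, and their cells then dwindle through slower division and death until too few remain to test. These lines, however, grew separately and were sampled equally, so none was crowded out. I will proceed normally: exclude the induced genes, compute about 50 principal components, and compare distances from the control centroid by Mann–Whitney test at adjusted P < 0.01.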